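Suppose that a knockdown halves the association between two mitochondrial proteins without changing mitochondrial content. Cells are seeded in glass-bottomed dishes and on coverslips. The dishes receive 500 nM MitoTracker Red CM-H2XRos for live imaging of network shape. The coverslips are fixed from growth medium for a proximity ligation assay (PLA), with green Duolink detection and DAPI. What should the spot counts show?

A study that pairs an organelle label with a counting assay raises the question of whether one disturbs the other. This particular dye, loaded before fixation, can lower PLA counts, though the cause is unknown. For that to happen, however, the counted cells must have been exposed to it. Here it goes only into the live-imaging dishes.

The knockdown should therefore give fewer spots, although PLA need not report an exact halving. Proceed normally with the coverslips. Collect z-stacks through whole cells, make maximum projections, apply one threshold chosen from the negative controls, and divide total spots by nuclei.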